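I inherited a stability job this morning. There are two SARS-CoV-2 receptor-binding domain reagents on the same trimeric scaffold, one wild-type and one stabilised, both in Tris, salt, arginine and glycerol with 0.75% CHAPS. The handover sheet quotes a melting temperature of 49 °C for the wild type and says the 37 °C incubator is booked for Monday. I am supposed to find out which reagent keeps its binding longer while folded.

The 0.75% CHAPS catches my eye, because 49 °C is the detergent-free figure. In our buffer I should expect midpoints near 37 °C for the wild type and 43 °C for the stabilised version. Monday's plan would start one half unfolded and leave the other little margin, so I would mostly be comparing how close each is to melting.

I'll pencil in 25 °C for both and book the fluorimeter. I need tryptophan emission from 20 to 95 °C, with the midpoint read where the first transition in barycentric mean wavelength is steepest. The shared hold must sit 10–12 °C under the lower midpoint and on the baseline of both curves.

I also want matched samples without CHAPS. Its responsibility for the drop isn't proven, and other proteins respond to detergents in either direction, so I should see it for myself.

Then I'll test binding against −70 °C stocks on days 0, 1, 3 and 7. A quick loss would suggest going cooler. Good binding won't overrule the curves, because cooled samples may refold.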